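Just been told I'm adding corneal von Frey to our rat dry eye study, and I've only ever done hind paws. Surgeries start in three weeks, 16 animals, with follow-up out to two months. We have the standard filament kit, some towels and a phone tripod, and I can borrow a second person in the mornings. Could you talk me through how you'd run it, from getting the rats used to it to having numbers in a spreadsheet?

I'd test them awake in a loose towel wrap, with your helper holding and you touching, at the same time each morning. Spend week one on five minutes of daily handling and wrapping, week two on filament approaches and practice touches, and week three on three baselines. Check that your animal protocol covers corneal testing.

Use only the finest filaments, usually 0.008, 0.02, 0.04 and 0.07 g, and inspect the tips for burrs. Approach from the side, avoiding whiskers and lashes, and touch the central cornea perpendicularly until the filament just bends. Hold for a consistent time, say one second, then withdraw.

During practice, choose one filament giving blinks during roughly half the presses, since dry eye can move sensitivity either way. Give ten touches per eye, about 20 seconds apart, plus two approaches without contact to catch visually triggered blinks. If 0.008 g nearly always triggers blinking, borrow a Cochet-Bonnet or count wipes after hypertonic saline.

Balance groups by baseline, then test at weeks 1, 2, 4, 6 and 8, before tear tests or staining. Allow about three hours per round, and skip ulcerated eyes and have the vet see them.

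Film the tip and lids in slow motion with a coded ID card for blind scoring. Score blinks starting during pressure separately from those just after release (try a half second window on your practice videos). A week after lacrimal gland removal, rats can blink less during pressure yet often on release, so pooling can make a reduced response look like hypersensitivity.

Enter one row per touch, with rat, date, eye, force, pressure blink, release blink (each 0 or 1) and head withdrawal. Plot percent response per eye for pressure (your sensitivity score), release only and their sum, and analyze with a mixed logistic model with rat as a random effect.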